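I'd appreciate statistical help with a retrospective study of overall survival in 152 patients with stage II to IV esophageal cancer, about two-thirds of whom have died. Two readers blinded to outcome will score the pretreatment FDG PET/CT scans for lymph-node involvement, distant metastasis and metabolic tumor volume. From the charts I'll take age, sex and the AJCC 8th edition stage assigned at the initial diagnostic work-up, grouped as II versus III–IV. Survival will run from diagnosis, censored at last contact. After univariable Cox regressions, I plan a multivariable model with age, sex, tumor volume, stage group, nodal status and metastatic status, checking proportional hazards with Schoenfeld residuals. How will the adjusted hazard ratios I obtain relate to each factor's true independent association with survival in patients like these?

About 100 deaths for six coefficients is reasonable, so overfitting is a modest concern. What matters more is what each variable records about the tumor.

A tumor cell that reaches a node or the liver and grows there has undergone one biological event, but the model can count it twice. The deposit takes up FDG and is scored by the readers, and the same deposit, usually on the same scan, helps determine the charted stage. AJCC stage is built from T, N and M. Distant metastasis means stage IVB, and nodal involvement moves many patients into stage III or above. Blinding does not remove this overlap.

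The overlap is large enough to change the interpretation. Apart from discordant readings, no stage II patient has metastases, so the metastasis coefficient is estimated within stage III–IV. The stage coefficient compares groups with nodal and metastatic status held fixed, leaving mainly differences in T category, node count and disagreement between assessments. The nodal coefficient loses the part of its association expressed through stage. Schoenfeld residuals will not detect this.

The cells also keep growing between diagnosis and scanning, and patients must survive that wait to be included. A few weeks is small relative to typical survival, however, so this should matter little unless some scans were substantially delayed.

The adjusted hazard ratios for stage, nodes and metastasis therefore cannot be read as each factor's separate prognostic contribution. They are narrower conditional contrasts, probably closer to 1 and less precise, and an important factor may appear nonsignificant. Age and sex should be less affected. Fit one model with age, sex, tumor volume, nodal status and metastatic status, adding T category if available, and another with age, sex, volume and stage. To ask whether PET scoring adds to charted stage, compare nested models by likelihood ratio test.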